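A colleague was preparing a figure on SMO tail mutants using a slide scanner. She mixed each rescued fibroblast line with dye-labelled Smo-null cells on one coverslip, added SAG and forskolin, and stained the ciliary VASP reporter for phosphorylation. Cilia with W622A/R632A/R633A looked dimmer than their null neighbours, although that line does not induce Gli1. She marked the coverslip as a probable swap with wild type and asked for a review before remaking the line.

Most people would rebuild the line first, assuming that no Gli1 means bright cilia. A correct rebuild would probably look the same, because this mutant can reduce reporter phosphorylation without activating transcription, for reasons still unknown. She should keep the coverslip and report both observations. For a mutant that suppresses poorly, she should add A635S, which is meant to convert the PKA pseudosubstrate into a real substrate. Since laboratories disagree somewhat, she should confirm the pattern by staining both mutants beside wild-type and null cells, measuring Gli1 in matching unmixed cultures.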